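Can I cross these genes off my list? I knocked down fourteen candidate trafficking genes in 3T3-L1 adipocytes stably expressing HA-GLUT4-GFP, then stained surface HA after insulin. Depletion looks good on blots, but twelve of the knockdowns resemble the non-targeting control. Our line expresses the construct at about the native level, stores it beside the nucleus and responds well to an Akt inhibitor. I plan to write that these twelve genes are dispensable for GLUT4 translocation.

Best answer: Not yet. You have shown only that the reporter was unaffected. Tagged GLUT4 can pass all your checks and still largely miss knockdowns that disturb the native protein. Even matched expression doubles total GLUT4.

Repeat the knockdowns you care about in parental adipocytes. Stain them live, cold and without glucose using an antibody against extracellular GLUT4, such as LM048, and then fix.

To find out whether your line is fit for screening, deplete about ten regulators, including Rab10, Stx16 and Trarg1, equally in both lines. Give 0, 1 and 100 nM insulin for 20 minutes, and co-stain surface transferrin receptor (TfR). Divide each signal by its matching non-targeting control, then regress reporter-line responses on parental responses for each cargo and dose.

You want a slope near one, with scatter no worse than replicate noise. If TfR agrees between the lines while the GLUT4 slope is flat, suspect the reporter. If both are flat, check transfection and noise. The evidence for this problem comes from one construct in one cell model, so yours may pass.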